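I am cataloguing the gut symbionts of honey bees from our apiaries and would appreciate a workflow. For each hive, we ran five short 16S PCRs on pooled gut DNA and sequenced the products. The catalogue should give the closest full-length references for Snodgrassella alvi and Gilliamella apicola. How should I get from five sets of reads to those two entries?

Let each symbiont have its own best analysis. Five regions together may sharpen identification greatly, but a tool such as SMURF must account for read abundance. When one primer pair overproduces a species, or reads contain errors, it can bring in additional references and blur that entry.

1. Tailor the database to your primers and read length, tolerating two mismatches in each primer.
2. Filter out reads rarer than 0.01% within a region, then references lacking reads where their primers match exactly. Watch for shallow libraries, which can cost you real taxa.
3. Most importantly, fit each hive's entire community six times under the same settings, using every region by itself and then all five.
4. For each symbiont and fit, collect all its groups, give members equal shares of their group's frequency, and normalize those shares to obtain p.
5. Enter all six values of exp(−Σ p ln p) in the catalogue, with the candidates from the lowest.

This selection rule is unvalidated, so cross-check entries against the other amplicons and any full-length isolate sequences.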